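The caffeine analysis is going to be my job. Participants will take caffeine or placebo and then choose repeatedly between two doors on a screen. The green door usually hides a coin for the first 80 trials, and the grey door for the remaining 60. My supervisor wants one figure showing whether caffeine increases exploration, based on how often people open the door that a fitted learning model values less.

What would I actually be counting? When grey overtakes green in fitted value, every green choice becomes "exploration", even a habitual one. Stronger habit influence lifts that score long after reversal in a basal ganglia model, so I can't assume that late trials are clean.

My figure needs the caffeine difference on the early plateau next to the late difference. I'll also generate artificial participants with extra habit, extra randomness or slower relearning, and see whether my analysis recognises each. Failing that, the axis will read "lower-value choice rate", and the caption will give the competing accounts.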